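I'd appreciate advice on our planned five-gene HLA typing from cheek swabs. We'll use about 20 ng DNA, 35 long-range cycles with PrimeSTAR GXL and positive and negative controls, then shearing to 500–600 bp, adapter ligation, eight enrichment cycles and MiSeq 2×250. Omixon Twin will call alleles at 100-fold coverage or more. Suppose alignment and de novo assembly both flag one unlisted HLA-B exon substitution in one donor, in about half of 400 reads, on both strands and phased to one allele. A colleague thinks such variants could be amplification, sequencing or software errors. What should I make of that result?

Both algorithms analyse the same amplified molecules, so their agreement cannot cancel a PCR error, and neither can seeing both strands. The protection comes from the input. Twenty nanograms contains roughly 3,000 copies of each allele. Even if only a tenth were human and intact enough for long-range PCR, a first-cycle error would reach well under 1% of reads. Reaching half would require that allele to amplify from essentially one molecule, which is unlikely with balanced alleles. Errors during enrichment would affect only individual fragments.

Sequencing artefacts can recur at particular motifs, but they usually favour one strand and would not follow one haplotype in about 200 reads. Other donors with the same sequence context should also show them.

Reference bias, misassigned reads from related HLA genes and PCR chimeras could mislead software. However, de novo assembly reduces dependence on the reference, and foreign or chimeric reads would generally be a minority carrying several linked differences.

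The result is very probably a real heterozygous substitution defining a new HLA-B allele. Check it against the current IPD-IMGT/HLA release, then confirm it with an independent PCR and sequencing, as expected for submitting a new allele.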